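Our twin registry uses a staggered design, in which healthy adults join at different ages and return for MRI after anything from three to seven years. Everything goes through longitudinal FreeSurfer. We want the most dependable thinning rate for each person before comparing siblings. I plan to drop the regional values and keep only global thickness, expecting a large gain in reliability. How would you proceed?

Estimate signal and error separately for every measure before dropping any. Global averaging reduces both by similar fractions, so expect little gain over a typical region.

Obtain S, the variance of adjusted percent-per-year slopes, from adults with at least four scans spanning over four years. Obtain E by halving the variance of percentage differences between separate-day rescans. For each schedule, reliability is S/(S + E/T), with T the sum of squared deviations of scan years from their mean. Repeat using several cohorts, because a single dataset's ranking seldom holds elsewhere.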